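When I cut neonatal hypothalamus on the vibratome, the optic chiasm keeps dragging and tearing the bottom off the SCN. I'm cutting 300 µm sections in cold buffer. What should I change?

I'd first embed the tissue in agarose and change its orientation. The chiasm is tougher than the very soft neonatal hypothalamus, so if it can move, the blade pushes it along and it takes the ventral SCN with it. Use 3 to 4% low-melting-point agarose cooled to about 37°C, blot the tissue gently so that the agarose grips, and set it quickly on ice. Mount it with the ventral surface facing the blade, so the chiasm is cut first with tissue behind it. If you already cut that way, rotate it so the blade enters from the side.

The other likely culprit is meninges or optic nerve stumps catching on the edge. Cut the optic nerves with fine scissors before lifting the brain out, because even a slight tug can tear the SCN. Then trim the stumps short and snip away loose ventral membranes under a dissecting scope. Leave the chiasm itself attached.

Slow the advance to about 0.05 mm/s through this region, with an amplitude around 1 to 1.5 mm and a frequency of 80 to 85 Hz if yours is adjustable. Use a fresh blade, and minimise vertical vibration if the machine has a calibration routine. Your 300 µm thickness is fine, as is the buffer, provided it stays ice cold.

Watch one pass under magnification to see which problem you have. Tissue pulling out of the agarose needs better blotting, a strand trailing over the blade means membrane or nerve, and a chiasm that bows ahead of the edge calls for a slower advance or a new blade. A split that is already there before cutting points to brain removal.

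If it still tears, a McIlwain tissue chopper at 300 µm is a standard alternative for neonatal SCN cultures and largely avoids drag. Move the slices with a wide-bore pipette, since forceps can undo a good cut.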